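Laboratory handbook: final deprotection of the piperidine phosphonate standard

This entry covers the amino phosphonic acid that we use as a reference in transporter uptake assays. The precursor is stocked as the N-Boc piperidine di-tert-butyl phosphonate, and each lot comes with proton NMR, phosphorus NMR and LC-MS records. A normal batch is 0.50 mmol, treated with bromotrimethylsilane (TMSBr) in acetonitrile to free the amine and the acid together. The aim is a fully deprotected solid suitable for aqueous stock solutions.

Use TMSBr without additives for this precursor. When a diethyl phosphonate is cleaved alongside an N-Boc group, the ethyl bromide released can alkylate the amine even at room temperature without base, and 3-mercaptopropyl silica plus triethylamine should be included. Our precursor has tert-butyl esters, so it cannot release ethyl bromide.

1. Match the bottle to its lot records. The identity of the ester determines the byproducts. Here they are tert-butyl bromide and isobutene, neither of which appreciably alkylates a piperidine under these conditions.

2. Dissolve 0.50 mmol in about 5 mL of dry acetonitrile under nitrogen in a fume hood. TMSBr is corrosive, and moisture destroys it while releasing hydrogen bromide.

3. Cool the solution in ice and add 4.0 mmol of TMSBr, about 0.53 mL, dropwise. Cooling moderates the addition, and the excess supplies enough reagent for all three protecting groups.

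4. Stir at room temperature and examine quenched aliquots by LC-MS. Continue until both esters and the Boc group are gone, because they need not come off at the same rate. Add more TMSBr if conversion stalls.

5. Evaporate through a suitable trap. Removing surplus reagent now makes the next step less vigorous.

6. Add aqueous methanol cautiously and stir for an hour, then concentrate. This converts the silyl esters into the free phosphonic acid.

7. Purify by ion exchange or reversed-phase chromatography if needed, and form the hydrochloride if better water solubility is required. Record the salt form, since it changes the mass needed for a stock solution.

8. Dry the solid and record its NMR and mass spectra. The expected mass, loss of the tert-butyl signals and otherwise clean proton and phosphorus spectra support releasing the batch in the usual way.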